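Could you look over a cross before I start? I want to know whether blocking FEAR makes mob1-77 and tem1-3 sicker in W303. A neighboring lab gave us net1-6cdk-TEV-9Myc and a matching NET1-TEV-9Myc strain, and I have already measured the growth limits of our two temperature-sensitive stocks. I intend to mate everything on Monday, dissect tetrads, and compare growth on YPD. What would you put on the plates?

Postpone the mating and use the mutant you received as a PCR template. Its tag can flip your answer: the Myc-tagged allele reportedly enhances mitotic exit defects, whereas the untagged allele suppresses them. Your matching control tests the tag on normal Net1 only, so it cannot reveal an effect that also needs the substitutions.

1. Amplify the mutated stretch without the tag.
2. Insert a counterselectable cassette into NET1 in your own W303, then replace it with that fragment. Use a diploid if the intermediate grows poorly.
3. Sequence all of NET1, including the native stop, since recombination can leave some sites behind.
4. Cross to both mutants, germinate at 23°C, and genotype by PCR or sequencing.
5. Confirm that mob1-77 single segregants remain temperature-sensitive, as W303 can harbor a dominant suppressor.
6. Plate tenfold dilutions of several doubles and sibling singles at temperatures bracketing each limit. You need the warmer plates to see rescue.

The tag evidence is limited and partly unpublished. You can test it by crossing your two gift strains alongside their untagged counterparts.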